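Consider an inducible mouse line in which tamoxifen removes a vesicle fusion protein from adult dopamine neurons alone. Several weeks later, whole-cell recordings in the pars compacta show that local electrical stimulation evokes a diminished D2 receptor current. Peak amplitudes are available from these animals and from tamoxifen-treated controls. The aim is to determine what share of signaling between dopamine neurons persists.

Start with how a peak arises. An electrode excites nearby processes regardless of their transmitter, including norepinephrine axons, and D2 receptors respond to what those axons release. Approximately, then,

measured current = dopamine neuron component + norepinephrine axon component.

Tamoxifen shrinks only the first component. The second therefore grows from a modest share in controls to perhaps half in mutants, pulling the ratio of their totals toward one.

It follows that the second component must leave both numerator and denominator. Its size can vary with region and electrode, so no borrowed constant will serve. Instead, exploit the inhibitory α2 autoreceptors on those axons. Stimulating once per minute, average three peaks before (B) and after (U) about eight minutes in 1 µM UK14,304. Because rundown also lowers peaks, follow with 1 µM idazoxan and look for a return toward B.

The difference B − U estimates the spared component, so it should be similar across genotypes. What is left gives the desired share, mean U(mutant) / mean U(control), using mouse averages. The separation is pharmacological, so label the result UK14,304-resistant D2 transmission.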